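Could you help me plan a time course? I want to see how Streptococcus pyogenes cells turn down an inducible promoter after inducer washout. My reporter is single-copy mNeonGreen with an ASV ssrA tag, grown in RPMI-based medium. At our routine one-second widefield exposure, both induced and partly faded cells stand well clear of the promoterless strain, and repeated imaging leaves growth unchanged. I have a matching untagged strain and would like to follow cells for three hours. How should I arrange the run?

Keep your ASV strain and lock in the exposure you already use. The reason to replace ASV with LDD is visibility: in some S. pyogenes setups, single-copy ASV cells can scarcely be seen at around 300 ms. Yours are distinguishable from promoterless cells even after fading, at a light dose they tolerate. Switching would mean more cloning and probably a slower response.

Grow the ASV, untagged and promoterless strains to exponential phase with inducer. Split each culture, then wash one half into warm medium without inducer and the other into warm medium containing it. The second half controls for the handling.

Image several fields every 15 minutes with identical settings, and outline cells in phase contrast so that dim ones are counted too. Subtract the promoterless signal and express each lineage relative to its starting brightness. Plot the untagged strain alongside, because growth and division lower brightness even without a tag.

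Repeat on three separate days and report the time to half brightness. You can book the microscope with the strains you have.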